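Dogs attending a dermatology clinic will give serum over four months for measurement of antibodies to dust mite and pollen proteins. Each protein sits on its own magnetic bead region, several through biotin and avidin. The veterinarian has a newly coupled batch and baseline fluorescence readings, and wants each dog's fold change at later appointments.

Within the linear range, background-subtracted signal is roughly antibody level times bead responsiveness. Therefore:

Measured fold change = true fold change × (later responsiveness / initial responsiveness).

Weeks of refrigeration can move that last ratio above or below one, especially for biotinylated proteins. Because it differs between antigens, no shared divisor cancels it.

Responsiveness must therefore be preserved. Coupled beads tolerate one freeze-thaw in standard storage buffer, so immediately store single-use aliquots in darkness at −80°C. Evidence for allergens is lacking, so compare thawed with refrigerated beads after a day and chart control serum every run.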